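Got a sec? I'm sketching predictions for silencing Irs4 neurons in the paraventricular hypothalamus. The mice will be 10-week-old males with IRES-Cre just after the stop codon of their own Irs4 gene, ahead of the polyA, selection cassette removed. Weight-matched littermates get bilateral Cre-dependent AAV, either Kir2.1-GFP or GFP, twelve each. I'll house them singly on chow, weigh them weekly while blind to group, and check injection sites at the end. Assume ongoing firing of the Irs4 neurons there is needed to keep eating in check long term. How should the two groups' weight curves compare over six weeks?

I'll picture a neuron as the virus arrives. Could it contain Cre without expressing Irs4? Cre is translated from the native Irs4 transcript, with no selection cassette to distort its regulation. The virus also reports only adult Cre activity, so developmental expression leaves no mark. Lower translation from the IRES might spare some weakly expressing cells, but losing the effect would require extensive mistargeting, which is unlikely here.

Over the next one to three weeks, that neuron accumulates Kir2.1. Its membrane becomes leakier and more negative, and inputs that once triggered spikes fall short. Might it adapt? It could strengthen its excitatory inputs, but the channel is made continuously and needs no ligand, so I'd expect firing to remain suppressed at week six. Given your assumption, the mouse loses a lasting brake on eating and takes a little extra each night.

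I expect the curves to overlap initially, including a brief postoperative dip, then separate at roughly two to three weeks. The GFP mice should gain slowly, while correctly targeted Kir2.1 mice gain faster and finish clearly heavier, probably by several grams as a rough estimate. Unilateral or missed injections should give smaller gains.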